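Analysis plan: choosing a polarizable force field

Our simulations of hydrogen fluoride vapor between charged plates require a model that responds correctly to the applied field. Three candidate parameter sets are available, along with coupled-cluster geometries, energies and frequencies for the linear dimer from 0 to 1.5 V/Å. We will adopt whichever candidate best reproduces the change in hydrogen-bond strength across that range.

Candidates will be ranked on how well they reproduce D(F) = 2E_monomer(F) − E_dimer(F). For every model and the reference, the monomer will be optimized, dipole aligned, at the dimer's field, so that its own stabilization is excluded. Scoring contact lengths could select the wrong model, because this contact barely moves while binding increases. The donor stretch's red shift will be a secondary, qualitative check above roughly 0.5 V/Å. It will carry no weight near that field, where it can signal strengthening that the energy does not show.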